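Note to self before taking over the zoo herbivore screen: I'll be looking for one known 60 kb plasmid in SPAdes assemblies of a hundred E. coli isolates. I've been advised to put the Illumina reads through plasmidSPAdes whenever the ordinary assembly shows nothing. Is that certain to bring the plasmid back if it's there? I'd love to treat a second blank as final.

No, it brings back only about half of the plasmids missing from the standard assembly. That is still worth having. SPAdes can drop an E. coli plasmid completely, from graph as well as contigs, with enough reads available to reconstruct it, so stopping at the first blank risks mislabelling carriers.

I'll do the rerun with default settings on paired reads, after adapter removal and Phred 20 trimming. To judge each predicted plasmid bin, I'll get its aligned length from QUAST and compute F1 as twice that length divided by the sum of bin and target lengths. Anything from 0.95 up counts as reconstructed. The score penalises the chromosomal sequence that often creeps into bins. Since plasmidSPAdes also misses plasmids that ordinary SPAdes finds, I'll pool the positives from both.

A second blank is inconclusive and sends that isolate to read mapping against the target. I'll call it a likely carrier when coverage is nearly complete and spans the plasmid-specific stretches, and reserve "not detected in the reads" for good chromosomal depth with nothing on those stretches.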